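# When repeat harvests from serum-free explants collapse, reapply fibronectin

Tissue explants that are harvested repeatedly in the same coated dish can give a normal first harvest and then very little. This happens with human heart (atrial) explants grown on fibronectin in serum-free Nutristem medium, inside an enclosed isolator held continuously at 5% oxygen and 37 °C. After the outgrowth is first lifted with the enzyme TrypLE Select, for about 7.5 minutes, later outgrowth is sparse or clumped and yields fall severely. Simply harvesting and refeeding therefore cannot be relied on to keep supplying cells.

The tempting conclusion is that the tissue is exhausted. However, a bare dish does not show that the tissue has stopped releasing cells. Cells can keep emerging, then appear to lose their grip and move back into the explant. Reapplying fibronectin gives a robust second harvest.

The likely reason is that the enzyme strips the coating along with the cells, and the serum-free medium does not replace it. Alternatively, something else about isolator culture may weaken adhesion. Fresh fibronectin makes sense in either case, even when the first outgrowth attached well.

In this system, do the following:

- After collecting the cells, recoat the culture surface with 10 µg/mL fibronectin in saline for 30 minutes.
- Replace the solution with complete serum-free medium and continue culturing the explants.
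- If you see aggregates or bare plastic, suspect poor adhesion before discarding the tissue.

Repeating the recoat after later collections is reasonable, but the benefit beyond the second harvest isn't established. Neither is the size of the gain, nor the behaviour of other tissues, coatings or media. The failure is also not universal: serum-free heart explants harvested weekly from conventional incubators, also at 5% oxygen, give total yields comparable to serum cultures, apparently without recoating.

If repeat yields fall in a different setup, split the next specimen equally across replicate dishes. After the first harvest, recoat half and simply refeed the rest. Harvest them all again after the same interval and compare viable cell counts.

Keep plain refeeding where repeat yields already hold up, and skip recoating if you need only one harvest. For serum-free atrial explants in an isolator, recoat by default, starting right after the first collection.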